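An immunologist would naturally assume that old mice with the same growth gene switched on form one group. Yet the thymus regrows in only a minority, for reasons unknown, and the group average makes their substantial immune benefit look slight.

A neurophysiologist might similarly average spike timings over a cycle of electrical stimulation. If a cell fires at two opposite phases, the peaks cancel and it seems not to follow the rhythm. In each case, unlike parts are merged before anyone inspects them.

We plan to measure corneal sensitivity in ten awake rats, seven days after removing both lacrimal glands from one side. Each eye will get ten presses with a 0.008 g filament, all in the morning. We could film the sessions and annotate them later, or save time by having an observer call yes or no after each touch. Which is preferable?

A yes merges blinks during pressure with blinks on release. As with the mice, the change of interest belongs to a subset, and as with the spikes, timing identifies the parts. Sparse evidence indicates that here the result can actually reverse: at one week, reduced pressure responses plus frequent release blinks can read as hypersensitivity. Choose film, and score each phase separately.

1. Mark the frames where contact starts and ends.
2. Count closures beginning between them as pressure blinks.
3. Log new closures just afterwards as release blinks, piloting a half-second window.
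4. Report the pressure percentage as sensitivity, followed by release-only and combined percentages.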